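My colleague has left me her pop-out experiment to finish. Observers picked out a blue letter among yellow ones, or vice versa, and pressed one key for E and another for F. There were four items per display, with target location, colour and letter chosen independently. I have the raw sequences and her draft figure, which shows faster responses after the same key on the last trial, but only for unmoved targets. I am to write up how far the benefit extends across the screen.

Writing "it extends nowhere" would turn a finding about one trial back into a claim about all history. However precise her null is, earlier responses could still help at other locations. That pattern is not well established, so I need to look.

I will return to the unfiltered sequences and label eight lags for response match (R_k = ±0.5), colour match, target distance and what previously occupied the current location: target, distractor or blank. All lags go into one mixed model, including response-by-occupant interactions and observer-specific effects.

I am fixing lags 2–6 as my older window now. I will estimate the moved-target benefit there and at lag one, and contrast them. Unless both intervals rule out a worthwhile benefit, I cannot call it strictly local.

For spatial reach, I will swap the response terms for Σ R_k × λ^(k−1) × g(d_k), fitting retention λ between zero and one per observer. AIC can compare flat, same-location-only and exp(−d/σ) versions of g. I still want held-out predictions and lag-curve overlays, because a ranking can hide systematic misfit.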